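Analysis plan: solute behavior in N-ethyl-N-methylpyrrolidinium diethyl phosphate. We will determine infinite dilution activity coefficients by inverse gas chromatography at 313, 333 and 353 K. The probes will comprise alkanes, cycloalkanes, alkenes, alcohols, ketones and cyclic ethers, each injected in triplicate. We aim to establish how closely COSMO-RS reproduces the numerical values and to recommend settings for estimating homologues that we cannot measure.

We will recommend a level for each solute family, since costlier calculations are not reliably closer. BP-SVP-AM1, BP-TZVP and BP-TZVPD-FINE will each be run with matching input files and expressed per ion pair. The smallest root mean square of ln(predicted/measured) will decide.

For hydrocarbons, we anticipate that BP-SVP-AM1 will be nearest despite underestimating, that BP-TZVP will fall further below, and that FINE will exceed alkane values roughly tenfold. FINE should lead for alcohols, ketones and ethers. Because outside evidence is inconsistent, our measurements will test these expectations and take precedence.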